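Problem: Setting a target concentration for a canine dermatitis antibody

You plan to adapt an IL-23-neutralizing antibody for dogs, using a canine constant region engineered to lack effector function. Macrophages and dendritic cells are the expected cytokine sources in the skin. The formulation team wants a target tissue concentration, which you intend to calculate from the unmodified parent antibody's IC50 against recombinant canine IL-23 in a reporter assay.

An IC50 measured against premixed cytokine does not reveal what the Fc contributes when producer cells are present. Wild-type and silenced antibodies to human IL-23 look alike in a premix, but the wild type is about 5 to 20 times more potent alongside CD64-positive THP-1 producers. If this comes from receptor-bound antibody intercepting newly secreted cytokine, canine myeloid cells might support something similar.

Check: Put the same variable regions on your silenced backbone and on a canine backbone that binds Fcγ receptors. Titrate the pair side by side, with an isotype control, in a co-culture of stimulated canine macrophages and reporters. Repeat with conditioned medium and the same reporters. Cover both plateaus, allowing for either IC50 to shift. Include a condition with canine IgG, which is present in skin and could weaken any advantage.

Action: If the backbones agree in both assays, keep soluble potency as the input. If they separate only in co-culture, base the provisional tissue target on the final canine antibody's co-culture curve with IgG present.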